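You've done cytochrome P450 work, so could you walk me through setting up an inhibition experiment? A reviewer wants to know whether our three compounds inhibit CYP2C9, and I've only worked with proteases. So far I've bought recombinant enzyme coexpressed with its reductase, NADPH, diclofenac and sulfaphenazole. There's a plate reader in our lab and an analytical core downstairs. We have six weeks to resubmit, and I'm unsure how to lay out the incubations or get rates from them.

Measure 4'-hydroxydiclofenac formation by LC-MS/MS, since NADPH consumption doesn't reliably track P450 turnover. Book the core now, and order the metabolite and an internal standard.

- Start with 100 µL containing 10 nM P450 and 5 µM diclofenac (near Km) in 100 mM potassium phosphate, pH 7.4.
- Warm to 37°C and start with 1 mM NADPH. After 10 minutes, add 100 µL cold acetonitrile containing internal standard, spin, and submit the supernatant.
- First confirm linearity with time and enzyme, keeping conversion below 10–15%.
- Test eight concentrations (0.03–100 µM) in duplicate on three days, with matched DMSO at 0.2% or less. Include vehicle, no-NADPH and sulfaphenazole controls (expect a submicromolar IC50).

Divide metabolite formed by time and pmol P450 for rates, then fit IC50s. To check for time-dependent inhibition, preincubate for 30 minutes with and without NADPH before adding diclofenac.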